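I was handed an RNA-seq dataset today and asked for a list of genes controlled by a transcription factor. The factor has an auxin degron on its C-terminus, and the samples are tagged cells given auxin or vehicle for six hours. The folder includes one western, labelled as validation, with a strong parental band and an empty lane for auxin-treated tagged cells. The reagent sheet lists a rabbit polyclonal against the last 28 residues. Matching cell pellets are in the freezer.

My gene list only means something if the factor actually dropped between vehicle and auxin. Does this western show that? It has no vehicle lane, and the serum targets the end carrying the degron.

I would like to trust a polyclonal on denatured protein, but a short peptide may yield very few epitopes. If they need the free carboxyl end, that lane would be empty whatever auxin did. I don't know how often this happens, so I'll check.

I'll blot parental, vehicle and auxin pellets twice, using this serum and an antibody against the N-terminal region. The vehicle lane must show native mass plus tag. If only the N-terminal antibody finds that band, the serum is useful just for leftover untagged factor. If neither does, I can't even claim expression.

With a working antibody, I'll calculate 1 − (auxin / vehicle) from loading-normalised bands, diluting the vehicle lysate to check linearity and sensitivity. I'll also look for fragments that have escaped the degron.

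If the fusion falls, I'll build the list. Otherwise, any changes could simply be responses to auxin.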